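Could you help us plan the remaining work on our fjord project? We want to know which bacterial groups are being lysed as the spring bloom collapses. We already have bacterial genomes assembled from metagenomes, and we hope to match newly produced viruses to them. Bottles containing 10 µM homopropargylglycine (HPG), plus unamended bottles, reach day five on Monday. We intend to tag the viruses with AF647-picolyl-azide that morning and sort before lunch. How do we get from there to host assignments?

Move the sort to the evening, because I would give the tagging reaction six hours. Your host list depends on which virions rise above the sorter's noise. A half-hour click can leave real progeny undetected, and their hosts would then appear untouched. Prolonged labeling with dilute dye under argon can make particles brighter and background fainter while still yielding DNA you can sequence.

1. On Monday, concentrate the viruses from both sets of bottles using 100 kDa filters. Exchange into 0.02 µm-filtered PBS three times.
2. Purge every buffer and reagent with argon. Do not skip this, since oxygen consumes the active Cu(I) and promotes DNA damage.
3. Add freshly mixed cocktail for a final volume near 250 µL. You need 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate, but just 0.1 µM azide. Resist adding more dye, which would probably increase nonspecific binding.
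4. Close the tubes with almost no headspace and leave them for six hours at room temperature, away from light.
5. Clean up on 100 kDa filters and stain with SYBR Gold. Keep everything at 4 °C and finish sorting within 12 hours.
6. Plot AF647 against side scatter and collect events above your unamended control, also clicked for six hours. Bloom chlorophyll overlaps this channel, and the control will show it.
7. Freeze the collected particles in liquid nitrogen, lyse with alkali and perform multiple displacement amplification.
8. Sequence, assemble and link viral contigs to your bacterial genomes through CRISPR spacers and shared sequence. Treat these links as predictions, and avoid converting amplified read counts into lysis rates.

The best duration is not established, and some waters may need only 30 minutes. Run that time on part of each concentrate, judging separation without changing settings and contig yield at equal particle numbers and depth. Check for double staining microscopically. Expect poor coverage of RNA viruses and genomes shorter than 10 kb.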